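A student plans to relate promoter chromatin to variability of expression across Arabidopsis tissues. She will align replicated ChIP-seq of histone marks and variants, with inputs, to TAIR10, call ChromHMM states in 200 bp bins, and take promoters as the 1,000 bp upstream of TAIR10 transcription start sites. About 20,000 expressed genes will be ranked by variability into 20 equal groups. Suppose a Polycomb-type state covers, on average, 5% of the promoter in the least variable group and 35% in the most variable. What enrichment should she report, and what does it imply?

The ratio is 35 divided by 5, or seven, so I want to know whether any step could manufacture a contrast that large.

I'll start with the chromatin preparation. Fixation and fragmentation also affect which regions are recovered, since compact and open chromatin behave differently, and beads and antibodies bring some background. The inputs account for much of the recovery bias, and the states draw on several marks together. I see no reason for the remainder to add Polycomb signal across 30% of promoter sequence specifically in variable genes. Grinding tissue also pools cell types, so a Polycomb call means that the mark is present in enough of the sampled cells, without describing every tissue.

Next, the annotation places the windows as well as naming the genes. Some TAIR10 start sites are inaccurate, and in this compact genome a 1,000 bp window can include part of a neighbour. But errors of tens to a few hundred bases leave most of the window in place, and Polycomb domains typically span a gene and some flanking sequence. Creating this difference would require large displacements into Polycomb domains, concentrated in one group of about 1,000 genes. Modest blurring is much more likely.

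Finally, ranking by variability also tends to sort by expression level, because tissue-specific genes are off in most samples. That is largely the biology of interest, although claiming an effect independent of mean expression would require comparing genes at similar levels.

I would have her report sevenfold higher mean Polycomb-state coverage in the most variable group than in the least variable, 35% against 5%, a difference of 30 percentage points. Enrichment over the genome or all promoters would need its own denominator. The result associates Polycomb chromatin with tissue-variable expression, consistent with its role in repressing genes outside their proper tissues, without showing that it causes the variability.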